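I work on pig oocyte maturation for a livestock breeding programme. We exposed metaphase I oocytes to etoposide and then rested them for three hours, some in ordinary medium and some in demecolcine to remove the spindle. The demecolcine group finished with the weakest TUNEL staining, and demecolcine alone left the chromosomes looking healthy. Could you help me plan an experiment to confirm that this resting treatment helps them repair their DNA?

The usual confirmation would be more TUNEL replicates, but these would repeat any labelling bias. In mouse oocytes recovering in nocodazole, damaged bivalents become disorganised and TUNEL falls despite persistent damage, probably through poor enzyme access. Both damage and spindle loss are required, so drug-only and immediate post-damage controls can miss it. For pigs and demecolcine, this is a possibility to test.

1. Collect undamaged, freshly damaged and rested oocytes, each with and without demecolcine.
2. Score bivalent shape and SMC3 and SMC4 axes, especially after the rest. Distrust intensity comparisons if structure differs.
3. Run alkaline comets on oocytes from every group, since lysis bypasses enzyme access. Add neutral comets for double-strand claims.
4. Calculate (rested − undamaged)/(freshly damaged − undamaged) per assay and replicate.
5. Seek supporting evidence from the chromosome-to-pole ratio of phosphorylated MDC1 and from a taxol group with stabilised microtubules.

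Credit the treatment with better repair only if the comets agree. Weak staining with persistent tails and disorganised bivalents means damage is being missed.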